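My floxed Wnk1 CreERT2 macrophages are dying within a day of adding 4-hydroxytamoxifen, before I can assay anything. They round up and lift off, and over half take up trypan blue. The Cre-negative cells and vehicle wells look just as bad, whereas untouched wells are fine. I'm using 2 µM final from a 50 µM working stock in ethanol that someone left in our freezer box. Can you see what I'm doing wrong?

The ethanol is almost certainly the problem. Getting 2 µM from 50 µM is a 1 in 25 dilution, so your cells are sitting in 4% ethanol. That explains why vehicle and Cre-negative wells die while untouched wells are fine.

Make fresh 4-hydroxytamoxifen at 5 mM in ethanol (about 1.94 mg/mL), warming briefly if needed, and store tightly capped aliquots in the dark at −20 °C. Add 4 µL to 10 mL of warm medium for 2 µM and 0.04% ethanol, mixing before it reaches the cells. Discard the inherited tube, since its age and contents are uncertain.

On your next plate, compare these:

- Untouched cells and 0.04% fresh ethanol should both stay healthy.
- A well with 4% fresh ethanol should reproduce the death. If it doesn't, suspect contamination of the old solvent.
- Both genotypes at 0.25, 0.5, 1 and 2 µM, with ethanol matched, will show the lowest dose that deletes well.

Treat for 48 to 72 hours, then check recombination by PCR and WNK1 loss by blot around days 3 to 5. If only Cre-positive cells decline later, that could be WNK1 loss or Cre toxicity. CreERT2 cells without the floxed allele will distinguish them, and you can then assay earlier or shorten the pulse, respectively.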